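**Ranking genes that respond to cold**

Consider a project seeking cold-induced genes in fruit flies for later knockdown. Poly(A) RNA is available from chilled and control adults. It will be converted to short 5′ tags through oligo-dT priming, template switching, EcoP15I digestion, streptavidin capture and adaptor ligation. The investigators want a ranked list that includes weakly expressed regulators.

Rare transcripts can be ranked only when enough reads are real tags, and that depends on oligo design. Specify 5′ biotin-TEG on both the oligo-dT primer and the template-switching oligo, and retain it on both primers during the roughly three cycles that make double-stranded cDNA.

Restricting biotin to the switching oligo appears more selective. However, a bare oligo-dT primer can give rise to byproducts that carry its sequence into the finished library. Discarding those reads cannot restore the lost depth. The modification suppresses them, perhaps by obstructing template switching at the primer's end.

Although poly(A)-end fragments are then captured too, PCR between the ligated adaptor and the switching oligo's handle should leave them behind. This reasoning fails if the oligos share a handle or if capture alone selects 5′ ends.

The benefit is sparsely documented, so measure primer-containing reads in both orientations in unfiltered pilot data. Then express each gene as tags per million mapped tags, without length correction, rank by the chilled-to-control ratio across replicates, and confirm candidates by qRT-PCR.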